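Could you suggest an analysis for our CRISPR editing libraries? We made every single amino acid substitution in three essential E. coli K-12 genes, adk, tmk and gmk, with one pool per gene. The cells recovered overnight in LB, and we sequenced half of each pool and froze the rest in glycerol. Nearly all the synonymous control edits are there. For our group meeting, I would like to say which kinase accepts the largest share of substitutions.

Counting now would overstate tolerance and could misorder the kinases, because lethal edits can outlast recovery and fade at different rates in different genes.

Regrow the frozen pools, take a starting sample, and passage for about 15 more generations. Keep OD600 at or below 0.5 and transfer roughly 1,000 edited cells per variant. Sequence at generations 0, 5, 10 and 15 to comparable depth, and plot the fraction of edits below about ten reads. Extend if any curve is still climbing. At one generation where all three have flattened, divide substitutions detected by substitutions designed.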